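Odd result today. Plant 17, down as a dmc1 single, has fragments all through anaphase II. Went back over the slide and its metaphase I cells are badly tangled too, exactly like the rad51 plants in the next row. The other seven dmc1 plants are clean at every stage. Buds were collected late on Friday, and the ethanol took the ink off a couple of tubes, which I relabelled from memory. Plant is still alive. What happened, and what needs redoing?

Most likely you put a 17 label on a rad51 tube. The phenotype matches, the other seven dmc1 plants are clean, and you relabelled from memory. Less likely, you picked from the next row, or the plant itself is misidentified.

Fix fresh buds from 17, tracing the stem to its base, and genotype a leaf for both dmc1 and rad51. Intact univalents and a dmc1 single genotype would confirm a sample mix-up. A rad51 or double genotype means correcting the record. If a confirmed single still fragments, check its siblings for a second mutation.

Meanwhile, exclude every relabelled tube and its slides, and recollect from those plants, since a swap affects two samples. The rest stand. From now on, put a pencilled paper label inside each tube.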